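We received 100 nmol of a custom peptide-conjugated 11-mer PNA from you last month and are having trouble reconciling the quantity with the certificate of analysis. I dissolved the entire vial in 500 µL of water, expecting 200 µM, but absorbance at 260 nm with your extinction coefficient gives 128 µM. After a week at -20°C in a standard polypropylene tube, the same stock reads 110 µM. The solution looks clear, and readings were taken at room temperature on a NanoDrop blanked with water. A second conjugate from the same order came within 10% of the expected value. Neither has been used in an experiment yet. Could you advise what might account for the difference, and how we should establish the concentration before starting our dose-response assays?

The likeliest explanation is that some of the conjugate has aggregated or adsorbed to the vial and tube. Your readings correspond to 64 nmol initially and 55 nmol after storage, and chemical degradation is unlikely in a week at -20°C. Both effects depend on sequence, so your second conjugate could behave differently, and a clear solution does not exclude either.

Base stacking and self-pairing also lower PNA absorbance at room temperature, although this is unlikely to explain the whole shortfall. We suggest the following:

- Heat the entire stock, tightly capped in its current tube, at 60°C for ten minutes, then vortex, spin briefly and read in triplicate. An increase indicates that material has redissolved.
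- If you still have the original vial, rinse it with 100 µL of warm 20% acetonitrile containing 0.1% TFA. Read this separately against the same solvent to check for material left behind.
- Dilute a portion of stock about 1:40 and measure it in a stoppered quartz cuvette at room temperature and at 70 to 80°C. A reversible increase indicates stacking or pairing, and the hot reading is the one to use. A NanoDrop droplet cools too quickly for this.
- Check the spectrum around 320 to 350 nm with baseline correction off. Unless the conjugate carries a dye, signal there suggests aggregates.

For your dose-response assays, use the measured concentration for both conjugates. If you have no heated cuvette holder, consistent readings from the freshly warmed stock are a reasonable working value. Store single-use aliquots in low-binding tubes, warm and mix them before use, and prepare dilutions fresh, since proportional losses are greatest at low concentrations.

If the total recovered remains below about 85 nmol, an underfill or a quantification error on our side is possible. Please send us the lot number, spectra and readings so that we can check the fill record and extinction coefficient and discuss reanalysis or replacement.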